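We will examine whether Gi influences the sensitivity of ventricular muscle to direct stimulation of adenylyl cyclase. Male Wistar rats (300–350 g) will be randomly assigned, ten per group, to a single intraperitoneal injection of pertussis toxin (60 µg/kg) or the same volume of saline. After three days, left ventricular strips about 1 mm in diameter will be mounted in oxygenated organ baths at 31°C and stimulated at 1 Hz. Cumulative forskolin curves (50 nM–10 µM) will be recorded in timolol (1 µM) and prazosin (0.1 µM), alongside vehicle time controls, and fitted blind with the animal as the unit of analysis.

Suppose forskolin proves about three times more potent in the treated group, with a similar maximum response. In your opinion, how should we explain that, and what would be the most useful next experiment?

Over three days, the toxin enters your myocytes and ADP-ribosylates Gi, uncoupling it from receptors. Could one injection leave most Gi untouched? This dose and interval should modify a substantial share, and the covalent change survives dissection and washing, since recovery requires new protein. Any spared Gi would also shrink the difference between groups, so it cannot explain a threefold shift. Loss of carbachol's inhibition of forskolin-stimulated force would confirm functional uncoupling.

The cells also spend those days in an animal with altered insulin secretion and autonomic control. However, circulating mediators wash out, and your antagonists cover residual noradrenaline. Lasting adaptation is possible, but sustained sympathetic drive would tend to blunt cAMP responses, making it an unlikely source of sensitisation.

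Once mounted, the cells depend on diffusion for oxygen and work harder with each forskolin addition. Those in the core may release adenosine, while nerve endings may leak acetylcholine. Neither A1 nor M2 receptors are blocked, so control cells could receive an inhibitory signal that treated cells cannot transmit. Slow pacing at 31°C limits adenosine production, but a contribution is plausible in a 1 mm strip. That would identify what activates Gi while leaving its involvement intact.

I would conclude that Gi tonically restrains adenylyl cyclase, so after toxin less forskolin produces the same cAMP signal. The maximum stays similar because downstream calcium handling and contraction saturate. Next, repeat the curves in both groups with and without atropine (1 µM) plus the A1 antagonist DPCPX (about 100 nM), both inverse agonists, ideally measuring cAMP at a submaximal forskolin concentration too. If controls shift left to meet the treated strips, those receptors supply the tone. If the gap persists, it favours intrinsic Gi activity, although other Gi-coupled receptors would remain candidates.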